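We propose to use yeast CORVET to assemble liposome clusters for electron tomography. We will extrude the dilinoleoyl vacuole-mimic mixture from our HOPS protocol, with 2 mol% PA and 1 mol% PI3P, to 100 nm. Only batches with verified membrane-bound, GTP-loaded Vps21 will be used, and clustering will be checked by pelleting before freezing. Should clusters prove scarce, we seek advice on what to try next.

Poor Rab loading is the obvious worry, but your batch verification covers it. I am more concerned that a setting has been carried over from a different responder. An input sufficient for one system can leave another, equally healthy, below its threshold. Long rat lymph vessels, for example, usually ignore pressure gradients that slow contractions in short ones, probably because they experience less shear.

Here the inherited input is PI3P. HOPS tolerates varied lipids, but CORVET will leave your liposomes largely separate, and you might discard good protein.

Efficient tethering by yeast CORVET takes about 10 mol% PI3P, so I would adopt that from the outset. Reduce PC to 37.6 mol% and retain all the other components, because a simple dilinoleoyl PC/PE background fails even at that level. Confirm pelleting above a Rab-free control before preparing grids.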